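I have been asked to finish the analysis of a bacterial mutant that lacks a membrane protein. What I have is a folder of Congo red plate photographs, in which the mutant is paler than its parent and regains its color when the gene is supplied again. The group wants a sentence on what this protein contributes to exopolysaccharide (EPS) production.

I can't write that sentence yet. Ordinary staining doses of Congo red can inhibit cells with damaged envelopes, so the pallor could reflect poor growth. Restoring the gene would cure that too.

I'll plate dilutions of each strain, divide the viable count with dye by the count without, and compare those ratios. I'll also stain separately with calcofluor white and trypan blue, checking that growth matches. Lower survival with normal staining means dye sensitivity without detectable EPS loss. Several weak stains despite comparable growth would justify writing "reduced EPS."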